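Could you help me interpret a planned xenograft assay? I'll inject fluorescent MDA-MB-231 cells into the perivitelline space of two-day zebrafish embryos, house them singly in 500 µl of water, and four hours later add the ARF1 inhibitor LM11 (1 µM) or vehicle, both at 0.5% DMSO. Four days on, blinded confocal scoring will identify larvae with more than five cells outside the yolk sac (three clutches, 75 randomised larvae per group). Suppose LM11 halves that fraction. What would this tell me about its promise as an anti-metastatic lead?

The assay measures whether human tumour cells leave an injection site and persist elsewhere, so the main question is what else could lower that count.

One possibility is that LM11 kills cells or slows their division, leaving fewer to cross the five-cell threshold. To explain a halving, it would probably need to reduce tumour burden appreciably, or most positive larvae would have to lie just above the cutoff. ARF1 supports secretion and growth as well as migration, so some contribution is plausible, although 1 µM in the water gives no particular reason to expect wholesale killing. Comparing fluorescence at the injection site in the same images would show its extent. A growth effect would alter the mechanism while still representing antitumour activity.

Another possibility is accidental injection into the circulation, which mimics dissemination. Because larvae are randomised and treated after injection, these events should fall similarly in both groups and would tend to dilute a real effect. Solvent exposure is also matched.

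A halving, for example from 60% to 30% with 75 larvae per group, would therefore be credible evidence that LM11 reduces early dissemination of MDA-MB-231 cells in vivo. Provided the larvae remain healthy with normal circulation, it would justify pursuing the compound as an early anti-metastatic lead. It would not establish ARF1 dependence, inhibition of established metastases or efficacy in mammals. The next steps are a dose response, comparison with ARF1 knockdown, and a mouse metastasis model with measured drug exposure.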